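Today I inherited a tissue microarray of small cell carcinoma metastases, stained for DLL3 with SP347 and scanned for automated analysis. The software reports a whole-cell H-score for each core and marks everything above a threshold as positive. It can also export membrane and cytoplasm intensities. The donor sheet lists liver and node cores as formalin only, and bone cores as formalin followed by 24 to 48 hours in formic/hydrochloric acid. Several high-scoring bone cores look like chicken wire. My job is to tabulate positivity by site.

These cores shared a staining run, but their processing differed. Prolonged strong acid can both weaken true DLL3 staining and create membranous staining in negative cells, and a whole-cell score hides the location.

I will export the two compartments separately and inspect each bone core for the granular cytoplasmic pattern of genuine expression. Membranous-only bone cores become "indeterminate, possible decalcification artefact", whatever their score, and get their own column outside both positives and negatives. No correction factor exists, so shifting the threshold will not help. To resolve them, I will request undecalcified tumour, preferably from the same lesions.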